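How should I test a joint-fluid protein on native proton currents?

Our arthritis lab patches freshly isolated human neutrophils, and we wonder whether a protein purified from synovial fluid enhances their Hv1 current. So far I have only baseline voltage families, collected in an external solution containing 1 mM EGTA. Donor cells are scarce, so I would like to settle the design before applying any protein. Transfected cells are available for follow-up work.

The EGTA on the outside of your cells is what catches my eye. Chelators can shift Hv1 gating far enough to hide an activator, and the extent depends on the cell. Expect around −40 mV in HEK293T cells, where albumin's effect is masked, but nearer −10 mV in human sperm, where it survives. Neither figure can be assumed for neutrophils, so measure it first.

Switch your standard bath to one without chelator or added divalents. A starting recipe is 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5, paired with a pipette solution of 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose, pH 6.5. Check that your cells tolerate it.

Spend your first donor cells on four treatments at identical pH: that bath, the protein, 1 mM EGTA, and protein together with EGTA. Try albumin as a reference activator too.

Clamp at −60 mV, stepping for 1.5 s to voltages as high as +60 mV every 10 s. Find the reversal potential Vrev, compute G = I/(V − Vrev), and extract the midpoint V½ from G = Gmax/[1 + exp(−zF(V − V½)/RT)]. The difference between the protein's shifts without and with EGTA is the amount masked.

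Should EGTA abolish the response, you still won't know whether the protein removes metal or gating has simply reached its limit. Use your transfected cells for that. A preserved effect on H140A, which binds zinc weakly, counts against zinc removal. Sensitivity that changes with S3–S4 loop mutations, or transfers with the loop to an insensitive homolog, points to a contact. Avoid relying on H193 mutants, as they affect zinc binding too. Add FRET or single-molecule colocalization, including an irrelevant protein of similar mass.

Chelator action on this channel is not fully understood, so leave room for a contribution from metals in your conclusion.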